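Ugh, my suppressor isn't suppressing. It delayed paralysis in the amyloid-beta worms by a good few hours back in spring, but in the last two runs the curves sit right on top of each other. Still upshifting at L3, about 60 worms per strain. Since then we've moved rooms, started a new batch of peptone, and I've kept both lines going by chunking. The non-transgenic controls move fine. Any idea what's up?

My best bet is that one of the lines has changed during months of chunking, so I'd thaw both from the earliest frozen stocks. First, overlay the spring and recent curves. If the amyloid-only control now paralyses later, suspect weaker transgene expression or induction. If only the suppressor has moved earlier, suspect its genotype. If both have shifted, look harder at conditions.

1. The lines may have drifted or been mixed up. Chunking favours healthier animals with weaker transgene expression, and repeated starvation can affect later generations. Genotype the suppressor, check the transgene marker, and keep thawed worms well fed at 16°C for three generations before testing.

2. The move may have changed your temperatures. A degree or so can shift paralysis by hours, and strong induction can swamp modest protection. Put a logger beside the plates to check both growth and the 25°C upshift. Keep plates unstacked on one shelf so they warm together.

3. The peptone may have changed the lawn. Bacterial diet, particularly its vitamin B12 content, affects amyloid paralysis, and a protective diet could mask your suppressor. Borrow some of the old lot, or one that works for a neighbour, and seed from freshly streaked bacteria.

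To separate these in one experiment, run thawed and current versions of both strains on both peptones at a verified temperature. Your 60 worms per group, split over three plates, is reasonable. Synchronise with a two-hour lay, confirm L3 by eye in each strain, and score blind every two hours, starting before the usual onset. Recovery only in thawed worms points to drift, recovery only on the other peptone points to food, and recovery everywhere suggests temperature or staging.

If you have no frozen stocks, reorder the amyloid strain and cross the suppressor back in. That is also the fallback if nothing restores the delay: comparing siblings with and without the suppressor will show whether spring's effect came from genetic background.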